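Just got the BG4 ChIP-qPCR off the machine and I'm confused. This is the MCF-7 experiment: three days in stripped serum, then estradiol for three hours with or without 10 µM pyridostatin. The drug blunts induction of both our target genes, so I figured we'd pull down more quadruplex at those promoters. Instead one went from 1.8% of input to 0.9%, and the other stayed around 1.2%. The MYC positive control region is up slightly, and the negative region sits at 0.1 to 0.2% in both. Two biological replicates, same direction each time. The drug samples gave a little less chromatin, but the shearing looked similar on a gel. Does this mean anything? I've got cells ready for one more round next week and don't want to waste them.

It may be a real decrease at one promoter, but so far it doesn't support the idea that pyridostatin blunts induction by increasing promoter G4s. The ChIP itself looks sound: both targets are well above background, and slightly less chromatin shouldn't halve one region while MYC rises.

My first guess is that the drop follows the reduced transcription. BG4 signal depends strongly on open chromatin, so a promoter that opens less after estradiol can give less pulldown. Pyridostatin at 10 µM also causes DNA damage, which could blunt both genes indirectly. Second, bound drug may compete with BG4 at some quadruplexes. Third, a twofold change in two replicates could still be prep variation. The unchanged promoter may simply be as folded as it can get.

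Next week, I'd run vehicle, estradiol alone, pyridostatin alone and both, keeping your dose and timing so the key comparison gets its third replicate. If estradiol raises the signal and the drug only prevents that rise, reduced activation is the better explanation. Judge stabilization from drug alone versus vehicle, since blunted induction might hide it in the combination. A rise there supports stabilization at that promoter, though it wouldn't prove that this is what blunts induction. If the drug alone lowers it, suspect competition or a change in basal chromatin.

You can test competition without more cultures. Split some estradiol-only chromatin and add 10 µM pyridostatin or vehicle for about 30 minutes before BG4. A drop in the tube points to interference with antibody binding. If you have leftover chromatin, do this before next week.

Use equal chromatin amounts per IP, run duplicate IPs and a no-BG4 control, and add two more positive regions. Keep reporting percent input, because normalizing to a drug-responsive MYC signal would exaggerate the drop. Save parallel wells for RNA, including an estrogen target without a promoter G4, and for γH2AX and ERα blots.

Freeze spare chromatin too. If BG4 stays ambiguous, ERα and Pol II ChIP will show whether the block comes at receptor recruitment or afterward.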